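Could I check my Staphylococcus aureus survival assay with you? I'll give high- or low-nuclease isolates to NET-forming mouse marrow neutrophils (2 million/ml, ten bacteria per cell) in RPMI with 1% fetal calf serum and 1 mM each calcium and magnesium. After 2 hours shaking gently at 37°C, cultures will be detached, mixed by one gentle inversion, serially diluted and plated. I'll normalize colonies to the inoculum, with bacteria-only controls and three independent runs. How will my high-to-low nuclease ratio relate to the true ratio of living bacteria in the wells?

Let's draw what reaches the agar from each well. A colony comes from one viable particle, whether that is a single coccus or fifty stuck together. Our ratio is therefore accurate only if both isolates have a similar number of living bacteria per particle.

With the low-nuclease isolate, NETs persist and gather bacteria into tangles of DNA. Many trapped bacteria remain alive, and gentle shaking helps the tangles collect more. With the high-nuclease isolate, calcium and magnesium support digestion, so bacteria are released as smaller units. Detaching the cultures and inverting once will not break up chromatin, so we carry that difference onto the plates.

How much would it matter? As a rough illustration, suppose survival is identical, but half the low-nuclease bacteria sit in large tangles. We would count about half as many colonies and report a twofold survival advantage that does not exist. With two million NET-forming cells per millilitre, substantial trapping is plausible. Neither the inoculum nor the bacteria-only controls contain NETs, so neither corrects it.

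We should expect your high-to-low ratio to overestimate the true ratio of living bacteria, by an amount that needs measuring. Nuclease may really improve survival, but here escape from clumps also scores as survival. At harvest, we should treat every well with excess DNase I, lyse the neutrophils gently to release ingested bacteria, then pipette and vortex thoroughly, checking dispersal by microscopy. Plating parallel wells with and without DNase will show how large the NET bias was.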